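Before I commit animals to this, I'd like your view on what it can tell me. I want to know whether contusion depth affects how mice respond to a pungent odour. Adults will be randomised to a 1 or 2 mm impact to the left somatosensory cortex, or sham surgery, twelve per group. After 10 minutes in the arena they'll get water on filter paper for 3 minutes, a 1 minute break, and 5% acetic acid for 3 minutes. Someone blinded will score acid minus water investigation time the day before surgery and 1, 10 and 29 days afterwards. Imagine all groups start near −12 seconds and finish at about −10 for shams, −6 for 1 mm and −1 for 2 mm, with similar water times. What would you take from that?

My first thought is that four exposures might teach the mice to ignore acetic acid. But shams get the same exposures and move only from −12 to −10 seconds. Habituation would have to account for 11 seconds to explain the 2 mm group, and it appears to supply about 2. The remaining differences from sham, 4 and 9 seconds, follow the injury. If injured mice habituated faster, that would still be an effect of the contusion.

I also wonder whether injured mice simply explore less, squeezing the difference towards zero. Similar water times argue against that, because they mean these mice are actually spending longer at the acid.

Then I ask what the stimulus tests. Acetic acid activates trigeminal irritant endings as well as olfactory receptors, and avoiding it also requires finding it unpleasant. That limits the mechanism I could claim, but your question is about the response to a pungent odour, which this measures directly.

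I would take the result as a depth-dependent loss of acetic acid avoidance at 29 days, roughly 40% weaker than sham after 1 mm and nearly abolished after 2 mm. I would go ahead with the design and call the outcome reduced avoidance. Claiming loss of smell specifically would need an additional test with a non-irritant odour.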